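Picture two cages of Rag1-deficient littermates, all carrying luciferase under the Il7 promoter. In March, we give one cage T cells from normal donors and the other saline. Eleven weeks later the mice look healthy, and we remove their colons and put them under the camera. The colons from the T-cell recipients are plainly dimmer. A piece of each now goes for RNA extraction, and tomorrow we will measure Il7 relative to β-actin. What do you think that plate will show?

Most of you will say that Il7 goes down. I would bet on a modest rise, and to see why, you must predict cell number and expression separately.

Start with number. Colonic epithelium makes IL-7, and when no T cells use it up, the surplus makes that epithelium overgrow. Eleven weeks after transfer, the overgrowth should have receded. The camera reports producers multiplied by activity per producer, so the image fades.

But those lost cells also contained β-actin RNA. Your qPCR reports the producer fraction, times transcripts per producer, over mean reference transcripts per cell. When producers contribute much of the RNA, losing them barely moves it.

Now consider expression. Signaling through the IL-7 receptor apparently represses Il7. T cells consume the cytokine and release that brake. Imagine keeping 40 percent of the producers, each working 1.5 times as hard. You get 60 percent of the light and up to 1.5 times the normalized message.

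How would you test this? First, score crypt height, producers per crypt and Ki67. Second, use Rag-deficient hosts that also lack the receptor. They should have no overgrowth, begin with high Il7 and ignore transfer, while ordinary recipients climb toward them. Third, transfer receptor-deficient T cells and verify engraftment. The overgrowth should stay. Fourth, examine mice with only irrelevant naive T cells. If they resemble our recipients, inflammation is an unlikely cause. Finally, at one time point, divide the fold change in light by that in producers, and see whether it agrees in direction with qPCR.

Do run those checks, because laboratories disagree and the imaging rests on few animals. Expect less in small intestine or in germ-free mice, and possible failure with colitis or a rare, selectively lost producer. Increased transcription remains an inference until you measure nascent RNA in sorted producers, and neither assay measures available protein.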